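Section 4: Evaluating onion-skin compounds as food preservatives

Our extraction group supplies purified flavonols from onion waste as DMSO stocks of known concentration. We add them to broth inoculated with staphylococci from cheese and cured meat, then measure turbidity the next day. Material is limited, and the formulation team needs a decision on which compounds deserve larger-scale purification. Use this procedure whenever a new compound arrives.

1. Test twofold dilutions spanning 8–512 µg/mL at constant DMSO. Some flavonols can inhibit S. aureus yet permit growth at two to four times their MIC, while others require high doses or kill without regrowth.
2. Read every well against its cell-free blank, since only one or two dilutions may work.
3. Retain compounds that inhibit anywhere. Growth at the highest dose alone justifies neither rejection nor "MIC > 512."
4. Confirm the pattern in each food isolate, because findings differ between laboratories and may not extend to other staphylococci.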